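Dear colleague,

Half an hour in formaldehyde does surprisingly little to the colours of tuberculosis bacteria already stained with calcein violet and Sytox green. A thriving culture still registers as almost wholly alive on the cytometer. We don't know why, but those who expect heavy losses accept far too low a baseline.

Equally unexplained is what happens in ethanol-preserved milk. You can break the host cells, digest their DNA, and still find scarce bacteria by sequencing, although ethanol should have left them vulnerable. Both fields underestimate how much evidence harsh treatment leaves behind.

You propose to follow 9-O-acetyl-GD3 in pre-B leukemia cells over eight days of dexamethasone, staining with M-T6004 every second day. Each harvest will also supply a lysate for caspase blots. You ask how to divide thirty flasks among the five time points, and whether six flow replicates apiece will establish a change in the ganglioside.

Your allocation treats the harshly processed portion as silent about your antigen. Yet a detectable remnant needn't share the fate of the whole. For fixation or ethanol, read electrophoresis, and for dye or DNA, read sugars on proteins. The resemblance is only a pattern, and your remnant is a complication: it may add to the staining, an error that replication cannot shrink.

Protein-bound 9-O-acetyl sialic acid can survive gel and transfer. M-T6004 recognizes many proteins in these leukemias, probably via their glycans, including sialylated nucleolin at about 100 kDa and a band at about 75 kDa. Staining alone therefore won't establish your claim. Keep six flasks per time point, but split every harvest three ways: flow, a lysate also probed with M-T6004, and an alkali-free lipid extract for measuring the ganglioside by mass spectrometry.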